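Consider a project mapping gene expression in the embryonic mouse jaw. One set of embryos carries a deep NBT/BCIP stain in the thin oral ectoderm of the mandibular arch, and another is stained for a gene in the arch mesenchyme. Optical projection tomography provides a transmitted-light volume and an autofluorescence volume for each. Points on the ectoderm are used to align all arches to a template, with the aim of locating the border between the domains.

The procedure follows from how the two volumes form.

Transmission records the precipitate because it absorbs light. Autofluorescence records tissue only where light can enter and escape. Strong staining therefore removes anatomy from the image wherever it adds signal.

The warp is fitted to anatomy and then applied to signal. If the missing anatomy is the landmark epithelium, the fit is least constrained where accuracy matters most.

Geometry alone suggests that landmarks set too deep would move signal outward, leaving a gap. Here experience must correct the argument: such signal spreads into underlying tissue and falsely overlaps its domains. Blur and poor landmarks probably both contribute. This knowledge comes from limb buds, and the error's size is unmeasured.

It follows that the label must leave anatomy visible. Detect the ectodermal probe with peroxidase and fluorescent tyramide, omitting glutaraldehyde to keep background low.

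Changing the label does not remove the resolution limit, however. Map known ectoderm-only and mesenchyme-only arch markers, take their overlap depth as your uncertainty, and locate the border between the touching layers in sections.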